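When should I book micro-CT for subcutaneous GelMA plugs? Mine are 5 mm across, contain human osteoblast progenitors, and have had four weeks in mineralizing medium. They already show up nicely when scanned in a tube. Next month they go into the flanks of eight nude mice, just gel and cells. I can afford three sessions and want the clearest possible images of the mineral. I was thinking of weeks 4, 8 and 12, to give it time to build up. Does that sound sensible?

Book weeks 1, 2 and 3 instead, and collect tissue after the last scan. Your plugs have no added osteoinductive signal, so waiting can cost you the mineral you already have. Expect it to be visible for about three weeks, with little or none left from around week 5. A bright scan in the tube says nothing about survival in a mouse. If you need it there at week 12, add BMP-2 when you implant. These dates rest on limited data, so scan a few pilot animals weekly through week 5 if you can.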